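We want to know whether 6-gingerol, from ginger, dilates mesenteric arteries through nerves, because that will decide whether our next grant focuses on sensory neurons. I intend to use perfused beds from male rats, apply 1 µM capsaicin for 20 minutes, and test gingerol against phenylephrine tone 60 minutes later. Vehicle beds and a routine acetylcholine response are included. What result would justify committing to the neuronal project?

Commit once the evidence survives an experiment without capsaicin, or once you know that nitric oxide (NO) was spared. At your time point, expect acetylcholine-evoked NO to be nearly absent, through the action of nerve-derived CGRP. Routine acetylcholine relaxation misses this because a prostanoid substitutes, so endothelial dilation by gingerol could look neural.

Begin by comparing capsaicin and vehicle beds at 60 minutes. With 10 µM indomethacin present for 15 minutes and throughout, contract using 70 mM KCl exchanged for sodium, then deliver 100 nM acetylcholine for one minute. Reduced percentage relaxation alongside a normal response to SNAP (300 nM, two minutes) indicates an endothelial deficit.

If you find one, first try gingerol at matched phenylephrine tone with indomethacin plus 100 µM nitro-L-arginine (at least 45 minutes). Although this approach is unvalidated, a remaining vehicle-minus-capsaicin difference supports a neural component. No difference leaves the question open.

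Then apply 10% phenol in ethanol to the superior mesenteric artery of anesthetized rats for 20 minutes, and compare with saline shams after seven days. Phenol also damages sympathetic nerves, so test 300 nM CGRP(8–37) in untreated beds too. If both reduce gingerol's effect, write the neuronal proposal.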